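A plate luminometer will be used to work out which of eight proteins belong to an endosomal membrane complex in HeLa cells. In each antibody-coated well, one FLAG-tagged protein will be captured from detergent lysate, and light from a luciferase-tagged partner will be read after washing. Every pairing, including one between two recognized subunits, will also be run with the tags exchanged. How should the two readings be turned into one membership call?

Count a specific signal in either arrangement, provided the candidate also migrates with the intact complex on a native gel. The reasoning is as follows.

1. A well lights up specifically only when capture, partner retention and detection all succeed. Darkness therefore doesn't establish non-membership.
2. Among true members, let *b* be the fraction positive in both arrangements and *s* the fraction positive in exactly one. Requiring both retains *b*, whereas allowing either retains *b + s*.
3. In immunoprecipitations of the insect-stage *Trypanosoma brucei* endoplasmic reticulum membrane protein complex, one-sided recovery is frequent. If your wells share that tendency, discarding *s* is costly. Its size has no established general value and labs' observations conflict, so examine your recognized pair in both arrangements and on the gel.
4. Allowing either also gives stickiness two chances. Signals must therefore exceed wells with no FLAG protein or an unrelated partner, and be backed by co-migration.

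Accordingly, run the gels first, with untagged controls, and titrate detergent downward before retagging or rejecting any candidate lacking a band. Admit those that reproducibly meet both criteria.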